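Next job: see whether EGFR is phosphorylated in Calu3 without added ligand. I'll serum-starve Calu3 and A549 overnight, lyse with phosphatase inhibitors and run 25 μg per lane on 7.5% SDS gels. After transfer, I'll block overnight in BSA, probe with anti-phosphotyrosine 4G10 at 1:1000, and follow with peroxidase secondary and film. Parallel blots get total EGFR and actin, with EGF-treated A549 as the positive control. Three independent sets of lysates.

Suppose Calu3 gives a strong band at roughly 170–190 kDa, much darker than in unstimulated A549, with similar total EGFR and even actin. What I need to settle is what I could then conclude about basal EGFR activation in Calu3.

Even actin and similar total EGFR would rule out loading and receptor abundance as explanations. But 4G10 detects phosphotyrosine on many proteins, so the band's identity rests on size alone. Is there a plausible alternative at 170–190 kDa? There is a strong one: Calu3 is HER2-amplified, and overexpressed HER2, at about 185 kDa, is phosphorylated without added ligand. Phosphorylated HER3 runs there too. A549 lacks that amplification, so HER2 could produce the whole difference. EGF-treated A549 shows where phospho-EGFR runs, but a parallel blot won't reliably separate such broad, neighbouring bands.

I'll need to immunoprecipitate EGFR from lysate denatured in SDS and then diluted, so that HER2 doesn't come along, and blot with 4G10 and anti-EGFR. HER2 and control IgG precipitations will run alongside. Phosphosite antibodies alone would be less convincing because some cross-react with HER2.

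From the planned blot, I could conclude only that Calu3 has strong basal tyrosine phosphorylation at this size, quite likely mostly on HER2. Basal EGFR activation would remain unestablished.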